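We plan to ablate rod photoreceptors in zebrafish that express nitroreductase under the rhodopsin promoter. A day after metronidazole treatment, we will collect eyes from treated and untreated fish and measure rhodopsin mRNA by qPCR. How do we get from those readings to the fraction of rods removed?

The usual estimate, one minus relative expression, assumes that transcripts count cells. But the signal is proportional to expressing cells × transcripts per cell ÷ reference RNA, so it tracks number only if the other terms hold steady. In some genetic ablations, the targeting gene's mRNA persists despite cell loss, though labs' results differ. Check yours by counting rods in matched sections stained for an independent rod protein. Loss is then 1 − (treated count ÷ control mean). Compare qPCR from each fish's other eye, and report the counts if they disagree.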